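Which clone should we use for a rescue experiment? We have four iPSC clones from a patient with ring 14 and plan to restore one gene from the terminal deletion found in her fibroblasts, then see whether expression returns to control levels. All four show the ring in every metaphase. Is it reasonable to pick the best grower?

Choose after measuring what each clone now carries. An iPSC ring can lose many more genes than the fibroblast array shows and still pass banding, so your rescue could fail because of unrecognised deletions. Run SNP arrays on all four, convert calibrated log2 ratios L to copies with 2 × 2^L, and pick a clone whose dosage and heterozygosity match the patient's. Then repeat the array on rescued and unrescued cultures from the harvests used for RNA, because the ring can change again during selection and expansion.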